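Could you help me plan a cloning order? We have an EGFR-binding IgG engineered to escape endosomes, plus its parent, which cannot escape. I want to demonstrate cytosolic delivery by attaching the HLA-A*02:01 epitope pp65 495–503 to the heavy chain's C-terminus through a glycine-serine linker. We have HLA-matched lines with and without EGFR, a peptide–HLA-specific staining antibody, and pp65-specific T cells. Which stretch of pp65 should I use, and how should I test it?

Most people would start with 480–503, which supplies an upstream flank and saves the proteasome a cut. Order 480–516 instead. With its C-terminus already finished, 480–503 can load surface HLA from the medium, even on an uncleavable linker, and that background can be most of your signal. Requiring the cut is what ties presentation to the cytosol.

1. Keep residues 480–494, because a minimal epitope joined straight to your linker may not be presented.

2. Vary the native tail, ending constructs at 510, 516 and 519 to give 7, 13 and 16 extra residues. One residue is enough to block outside loading, but six or fewer also prevent presentation after uptake, probably through poor cleavage. Expect 516 or 519 to work best.

3. Incubate cells with each fusion for 3 hours at 4 °C and, separately, for 18 hours at 37 °C. Start near 4 µM for staining, or 0.2–1 µM for T cell assays. Take the strongest construct that is positive warm and negative cold.

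4. Put that same segment on the parent IgG, and test the active fusion on your EGFR-negative line. Both should give background signal.

5. Knock out TAP, which should reduce presentation substantially.

6. Separately inhibit the proteasome, ERAP1 and ER-to-Golgi transport. Each treatment should nearly abolish T cell activation while sparing the response to pulsed minimal peptide. Partial inhibition suggests mixed routes. Measure interferon-gamma, since drug toxicity confounds lysis.

Running these controls on 480–503 would reveal its background, but only changing the construct removes it.

The lengths come from this epitope on a single antibody platform, the upstream flank is unoptimized, and the mechanisms are inferred, so let your screen decide. The concern is chiefly measurement in culture, and the tail may make little difference to tumor control in mice.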